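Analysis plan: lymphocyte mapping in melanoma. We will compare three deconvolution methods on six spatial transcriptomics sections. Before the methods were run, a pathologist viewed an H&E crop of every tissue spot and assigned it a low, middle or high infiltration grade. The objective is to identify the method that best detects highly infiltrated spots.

A hasty ranking would count real discoveries as errors if its negatives were simply tissue left outside hand-drawn outlines, which can omit entire infiltrates. Here, every spot received its own grade independently of the predictions, so each negative reflects an actual assessment. We will therefore use the labels as supplied, without additional review. High grades will count as positive and all others as negative. We will calculate AUROC and average precision for each method on each section, then compare methods using their paired differences across sections.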